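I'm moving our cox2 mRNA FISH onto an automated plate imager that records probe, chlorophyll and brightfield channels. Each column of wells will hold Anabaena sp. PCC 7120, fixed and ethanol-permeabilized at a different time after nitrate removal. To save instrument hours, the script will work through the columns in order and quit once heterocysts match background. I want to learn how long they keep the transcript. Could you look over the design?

Remove the stopping rule. These heterocysts label until roughly 20 hours, go dark at 24, probably because their developing envelope excludes probes, and label again at 48. Your script would quit before the return.

Classify late positives from chlorophyll and brightfield alone, since they include cells that look fully mature. Add ribosomal RNA probe and no-probe wells. Wherever the ribosomal probe lights vegetative cells but misses heterocysts, leave heterocyst expression unscored, and confirm any apparent shutoff by RT-qPCR. Load 16-, 24- and 48-hour samples, and image every column.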